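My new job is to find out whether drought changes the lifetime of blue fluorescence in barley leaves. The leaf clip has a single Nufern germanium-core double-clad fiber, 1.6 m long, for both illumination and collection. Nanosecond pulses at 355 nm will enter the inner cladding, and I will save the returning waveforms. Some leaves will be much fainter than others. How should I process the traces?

I should expect two pulses, with the probe's own light about 16 ns ahead of the leaf's. That first pulse may come from the core at the launch end, or from the outer cladding nearby. Including it would shorten the faint leaves' lifetimes most, and filters cannot separate overlapping spectra. I will check on our clip that a water blank stays unsaturated and dies away before my faintest leaf's signal appears. With that confirmed, I will gate at the trough and use the complete second pulse, subtracting the instrument response's centroid, transit included, from its centroid.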